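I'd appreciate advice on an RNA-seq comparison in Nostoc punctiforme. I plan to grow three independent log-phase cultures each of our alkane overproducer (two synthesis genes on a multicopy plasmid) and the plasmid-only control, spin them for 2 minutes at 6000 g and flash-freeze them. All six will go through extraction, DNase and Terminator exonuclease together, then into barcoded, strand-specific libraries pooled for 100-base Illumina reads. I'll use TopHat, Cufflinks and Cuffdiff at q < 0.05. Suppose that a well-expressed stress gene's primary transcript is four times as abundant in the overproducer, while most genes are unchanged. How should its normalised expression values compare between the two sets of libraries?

The step I want to think through first is the Terminator exonuclease, because it selects among RNAs. It degrades molecules with a 5′ monophosphate, including mature large rRNAs and many processed messages, while sparing the 5′ triphosphate of bacterial primary transcripts. That can distort comparisons between different genes, or between strains that process a message differently. Here, however, the fourfold difference is in the primary transcript itself, which is the protected form. Its recovery should be similar in both strains and cancel in the ratio. Processed fragments that escape digestion could dilute the difference, but they would have to be abundant and behave differently from their parent, and I see no reason to assume that.

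Next I wonder about normalisation, since the two plasmid-borne synthesis genes could take a sizeable share of the overproducer's reads. If they took an illustrative 10%, scaling by total reads would turn fourfold into 3.6-fold. They would need half the reads to reduce it to twofold. Cuffdiff's geometric normalisation largely removes this effect when most genes are unchanged, as they are here, and it also copes with differing amounts of residual rRNA.

Finally, a stress gene might respond to harvesting, and bacterial messages can turn over within minutes. But a two-minute spin followed by freezing is brief and identical for both strains. It would take a very rapid, large induction to mask the existing difference, so I would expect a small effect at most.

I therefore expect the gene's normalised expression to be about four times as high in the overproducer libraries, a log2 fold change near +2, with most other genes near zero. For a well-expressed gene with three reasonably consistent cultures per strain, that should pass q < 0.05. I would go ahead as planned, using geometric normalisation and the correct strand setting.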